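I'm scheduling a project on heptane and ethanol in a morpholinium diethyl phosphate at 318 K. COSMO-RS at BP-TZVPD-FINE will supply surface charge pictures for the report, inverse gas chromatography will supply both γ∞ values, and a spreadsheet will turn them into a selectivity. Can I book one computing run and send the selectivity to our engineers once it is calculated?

A top-level calculation alongside an absolute number makes me pause, since extra rigour can shift a model's bias, probably because other approximations dominate. With this anion, FINE suits alcohols, ketones and ethers but can inflate alkane γ∞ tenfold. Cheap BP-SVP-AM1 is often closest for hydrocarbons, though low, and BP-TZVP lower. Results vary among labs, so whenever you predict γ∞, check all three against measurements by family.

But that error needs a predicted coefficient to enter the analysis, and both of yours are measured. The calculation only draws pictures. Book the single FINE run, divide heptane's measured γ∞ by ethanol's, and send the ratio with its experimental uncertainty.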